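The excretory cilia of a schistosome larva can glow under the microscope while its nerves, stained with the same antibody, stay dark. The protease used to let antibodies into the worm probably destroys their more vulnerable binding sites, leaving enough signal elsewhere to suggest success.

Baculovirus, a laboratory delivery vehicle, can be just as deceptive. After a concentrated stock is filtered, it delivers genes almost normally but much less protein, probably because its loose envelope tears and spills the cargo. The mechanisms differ, but each treatment spares the thing checked and removes something more delicate.

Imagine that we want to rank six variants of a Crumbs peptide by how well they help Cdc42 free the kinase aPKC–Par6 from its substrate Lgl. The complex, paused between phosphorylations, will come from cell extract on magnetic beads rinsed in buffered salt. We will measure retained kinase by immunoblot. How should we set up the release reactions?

Rinsing is another treatment whose casualties can go unseen. Strong protein bands are as reassuring as bright cilia, but say nothing about the ADP left in the kinase by catalysis. It probably washes out, allowing ATP to bypass the slow exchange that the regulators appear to control. ATP alone then releases most of the kinase, so good and useless peptides will score much alike.

Unlike a digested binding site, ADP can simply be put back. Incubate the beads in 10 µM ADP with 10 mM MgCl₂, extending the incubation in a pilot until ATP-only release stops falling. Do not rinse again. Test each peptide at 100 µM with 100 µM ATP, 1.4 µM active Cdc42 and 100 µM GTPγS. Hold the ADP-to-ATP ratio constant, and rank release over 15 minutes at 16 °C against a peptide-free control.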